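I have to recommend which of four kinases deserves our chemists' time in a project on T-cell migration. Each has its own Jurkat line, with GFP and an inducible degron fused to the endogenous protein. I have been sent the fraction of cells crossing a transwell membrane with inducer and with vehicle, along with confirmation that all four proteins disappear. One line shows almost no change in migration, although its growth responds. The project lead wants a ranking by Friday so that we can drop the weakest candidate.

My ranking would rest on 1 − I/V, where I is migration with inducer and V is migration with vehicle. That is fair only if each fusion works before induction. GFP may have weakened one kinase so much that its vehicle sample already migrates like a knockdown. I could end up discarding the kinase that migration depends on most. The growth response does not settle this, because growth may need less activity.

I will ask for the untagged parent to be run beside all four lines in the same transwell assay, with and without inducer, in at least three biological replicates. With P as untreated parental migration, each tagging cost is 1 − V/P. Lines with costs near zero can stay, GFP included, provided inducer leaves the parent alone.

Any line with low V and similar I gets rebuilt with only a linker, minimal degron and HA. We will sort on transient fluorescent Cas9, clone, genotype and verify depletion by immunoblot. Size is a likely but unproven cause, so the replacement must pass the parental comparison too.

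On Friday I will list the unresponsive kinase as unresolved and advise against dropping it.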